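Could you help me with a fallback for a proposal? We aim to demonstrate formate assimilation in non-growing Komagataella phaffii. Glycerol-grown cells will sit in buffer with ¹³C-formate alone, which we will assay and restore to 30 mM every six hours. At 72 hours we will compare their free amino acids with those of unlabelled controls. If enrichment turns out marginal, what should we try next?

Most people would worry that the tracer had run out, but your six-hourly assays and top-ups take care of that.

I am more concerned by the three unobserved days between starting a process and judging it. Living systems renew their contents, and can undo a change before anybody records it. When serotonin fibres are chemically damaged in a rat's orbitofrontal cortex, serotonin plummets, yet it can recover within about three months, probably as axons regrow. Someone who assays only then wrongly decides that the treatment did nothing.

Your departure from baseline is ¹³C in free amino acids, and turnover can erase it. Oxidising formate gives just one NADH, while assimilating it costs ATP and reducing power. The cells probably starve, and carbon from their unlabelled biomass then dilutes the pools. A marginal result might lead you to abandon a pathway that was working on the first day.

Make the fallback an earlier harvest, or better, put one in the first run. In similar non-growing cultures in minimal medium, labelling declines by 72 hours despite feeding, although methionine is spared. Harvest at about 24 hours, the best of the few times tested, adding 2 hours for entry points and keeping 72 to measure the loss. Convert your formate assays into consumption rates as you go, and if consumption collapses before 24 hours, harvest straight away.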